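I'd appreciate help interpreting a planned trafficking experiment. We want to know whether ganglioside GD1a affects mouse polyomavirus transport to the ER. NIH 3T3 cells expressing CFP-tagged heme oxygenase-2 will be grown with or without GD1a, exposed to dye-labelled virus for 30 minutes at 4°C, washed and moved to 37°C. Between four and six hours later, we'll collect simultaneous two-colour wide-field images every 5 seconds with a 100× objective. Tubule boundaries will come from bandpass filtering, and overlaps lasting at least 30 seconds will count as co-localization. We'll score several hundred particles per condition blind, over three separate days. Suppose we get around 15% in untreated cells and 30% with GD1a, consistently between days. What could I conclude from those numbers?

Heme oxygenase-2 is anchored in the ER membrane, so its CFP signal outlines the network, with individual tubules best resolved in the thin cell periphery. Binding virus in the cold synchronizes entry, and four to six hours allows particles to pass through endosomes and begin reaching the ER. The virus is about 45 nm across and your lateral resolution is roughly 250 nm, so an overlap places a particle in or very near a tubule.

Because the ER is so extensive, some particles will overlap it by chance. Could that produce your result? Your 30-second rule requires overlap in about seven consecutive frames while particles and tubules move, which removes most passing encounters, and simultaneous acquisition prevents motion offsets between colours. Some stationary particles and ER-adjacent endosomes will still count, but they occur in both conditions. For chance alone to turn 15% into 30%, GD1a would have to roughly double the ER coverage around the particles. There is little reason to expect that from adding a ganglioside, and so large a change would be apparent in your images. A shared background actually shrinks the fold difference: if, for illustration, five percentage points were accidental, the underlying comparison would be about 10% against 25%.

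Sampling error is also small relative to the effect. With 300 particles per condition, the 15-point difference has a 95% margin of roughly seven points. Particles within a cell aren't fully independent, so the agreement across three days is your stronger evidence. And since you score a fraction of particles, simply binding more virus would not itself raise the figure.

You could reasonably conclude that added GD1a promotes transport of polyomavirus to the ER, about doubling the fraction of particles stably co-localized with it at four to six hours. Report the percentages as ER co-localization, showing each day's paired values.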